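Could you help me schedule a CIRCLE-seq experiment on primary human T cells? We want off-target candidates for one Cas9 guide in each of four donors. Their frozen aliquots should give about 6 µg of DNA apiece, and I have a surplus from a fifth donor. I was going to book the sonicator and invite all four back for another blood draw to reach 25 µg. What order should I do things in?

Try enzymatic fragmentation with KAPA HyperPlus on your surplus DNA before you recall anyone. The 25 µg figure belongs to the sonication workflow, which can miss the required 250 ng of circles even at full input. The kit can reach that amount from roughly a seventh as much DNA, though whether it does with T cells is something your surplus will have to show.

First, put that DNA in a buffer without EDTA and test a few digestion times, choosing the one that centers the fragments on 300 bp.

Next, fragment 3.5 µg under those conditions, continue through adapter ligation and circularization, and quantify the product after Plasmid-Safe DNase treatment.

If you have 250 ng or more, process the four study samples the same way. If you fall short, review the fragment sizes and the ligation, and work out the input as 250 ng divided by the fraction recovered. Your 6 µg samples will suffice at any recovery of about 4.2% or better.

Arrange new blood draws only if the calculated input exceeds what a donor's aliquot provides.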